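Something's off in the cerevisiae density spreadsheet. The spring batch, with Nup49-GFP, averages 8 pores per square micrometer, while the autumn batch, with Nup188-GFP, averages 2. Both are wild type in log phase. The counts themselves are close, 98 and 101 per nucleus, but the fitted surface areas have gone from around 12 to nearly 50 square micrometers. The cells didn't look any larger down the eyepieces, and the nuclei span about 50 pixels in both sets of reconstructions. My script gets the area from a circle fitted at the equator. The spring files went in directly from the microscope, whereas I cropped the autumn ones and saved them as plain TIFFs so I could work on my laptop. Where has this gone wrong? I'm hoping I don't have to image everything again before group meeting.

Your autumn TIFFs almost certainly lost their pixel calibration, and you shouldn't need to image again. A fourfold area error means a twofold length error, which is just what happens when the raw camera pixel size is applied to a SIM reconstruction, whose pixels are half as wide.

The numbers fit. A 50-pixel nucleus at 0.04 µm per pixel is 2 µm across, with a surface area of 12.6 µm². At 0.08 µm per pixel, it becomes 4 µm across and 50.3 µm². Your 101 pores divided by 12.6 gives 8.0 per µm², matching spring.

1. Open an original autumn reconstruction, its cropped TIFF and a spring file in Fiji, and compare pixel widths under Properties in the Image menu. I'd expect about 0.04 µm for both originals, and either 0.08 µm or no calibration for the crop.
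2. Print the pixel size your script actually uses for each batch. It may be falling back on a default when the metadata are missing.
3. Rerun the autumn batch with the exact value from the original reconstruction. Restore the z spacing too, since that can be lost in the same export. Counts may shift if your spot size or minimum separation is specified in micrometers, so inspect a few overlays.
4. If the script has the right pixel size for both, check whether the laptop copy uses the diameter as the radius, which also gives exactly four times the area. Running an original spring file on the laptop will reveal that.

If you can't rerun before group meeting, divide the autumn areas by four, multiply the densities by four, and label them as provisionally corrected. Afterward, have the script write the pixel size into the spreadsheet and stop with an error whenever calibration is missing.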